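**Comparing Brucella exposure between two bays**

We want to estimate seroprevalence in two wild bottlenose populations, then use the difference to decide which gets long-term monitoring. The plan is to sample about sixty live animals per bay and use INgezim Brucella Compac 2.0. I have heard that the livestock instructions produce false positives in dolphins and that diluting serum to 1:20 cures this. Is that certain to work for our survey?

It is the right default, but I can't guarantee it for free-living bottlenose dolphins.

What you heard about the kit is correct. With the 40% cut-off, around 25% of zoo dolphins believed free of brucellosis come up positive at 1:5, and around 7% at 1:10. At 1:20 those positives go away, and stranded striped dolphins with culture-proven infection are still detected. Errors that large could make an unexposed bay look worth monitoring. Don't dilute to 1:40 for extra safety, because that can cost you a real case.

Your animals differ from those striped dolphins in species and perhaps in stage of infection, and the detection rate at 1:20 is not pinned down well enough to say how many you would miss.

Here is what I would do:

1. Note the quality of each serum, including haemolysis, and freeze a spare aliquot for retesting.
2. Prepare every sample from both bays at a final 1:20, using 5 µL serum and 95 µL diluent. This choice matters most.
3. Run the kit with its controls and read optical density (OD) at 450 nm.
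4. Convert each reading to percent inhibition with 100 × [1 − (sample OD / negative control OD)], and classify it at 40%.
5. For each bay, divide the number of positives by the number tested and calculate a confidence interval. That interval covers sampling error only.
6. Avoid declaring any individual uninfected from one negative sample, since an early infection may not show yet.

When you compare the bays, look at whether serum quality was similar, and don't let a gap of two or three animals settle the monitoring budget. Go ahead at 1:20 in both populations, and present the figures as provisional apparent seroprevalence, with the dilution and cut-off stated.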